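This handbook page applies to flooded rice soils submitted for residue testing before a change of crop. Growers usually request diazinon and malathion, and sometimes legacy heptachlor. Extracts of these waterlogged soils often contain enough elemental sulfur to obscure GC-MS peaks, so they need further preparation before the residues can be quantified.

1. Use 10–40 mesh copper granules. Heavy pesticide losses are associated with fine powder and do not justify defaulting to tetrabutylammonium sulfite, which is no milder overall.
2. Strip oxide with concentrated hydrochloric acid. Rinse with ultrapure water, methanol, then dichloromethane, three times each, to remove acid and moisture.
3. Add copper until it stops blackening, since sulfur loads vary. Refrigerate overnight.
4. Anticipate losing only about 10–15% from solvent standards. Verify recovery and sulfur removal in spiked soil extract, because performance in real matrices is not established.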